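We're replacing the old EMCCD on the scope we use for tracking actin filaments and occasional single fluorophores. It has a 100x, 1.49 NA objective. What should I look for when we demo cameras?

I'd start with a back-illuminated sCMOS with 6.5 µm pixels, about 95% peak quantum efficiency and read noise near 1 electron. It will give you a larger field and faster frames for actin, and handles typical single fluorophores well. An EMCCD or an ultra-low-noise CMOS is mainly worth the extra cost if you work at just a few photons per pixel.

At the demo, check these in order:

1. Compare your dimmest real sample on the old and new cameras at identical illumination and exposure. Use immobilized single dyes to measure the fraction detected and the scatter in their fitted positions.
2. Match the sampling. At 100x, 6.5 µm pixels give 65 nm, compared with 160 nm for a typical 16 µm EMCCD. Try 2 by 2 binning for 130 nm, remembering that this doubles read noise per binned pixel. An 11 µm sensor gives a convenient 110 nm unbinned.
3. Take about 1,000 dark frames at your usual exposure. Look for hot or flickering pixels that could pass for molecules, and ask for offset, gain and variance maps.
4. Test the readout mode you'd really use, since the best noise and speed specifications often come from different modes. Check that the rolling shutter synchronizes with your lasers if you alternate colors.
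5. Track stuck beads with the fan on and off to reveal vibration, and see how much of the larger field your illumination covers evenly.
6. Stream a full-length movie through your own software and computer, checking timestamps and dropped frames.

Have the vendor turn off denoising and spot correction for the comparison, and keep the raw files. Convert counts to photoelectrons before comparing, because autoscaled displays can flatter either camera. If two perform similarly, choose on software support and warranty.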